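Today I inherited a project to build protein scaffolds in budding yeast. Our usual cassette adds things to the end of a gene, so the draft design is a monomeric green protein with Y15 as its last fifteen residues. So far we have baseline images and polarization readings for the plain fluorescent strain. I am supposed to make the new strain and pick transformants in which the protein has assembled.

Our cassette would put Y15 exactly where it can work badly, at the very C-terminus. I will make one version with Y15 leading and another with HA trailing it. That advice comes from slim mammalian evidence, so I will compare both with the draft in equally bright yeast.

I also cannot pick by spots, which apparently depend on the cargo binding itself. My monomer might cluster and look uniform. I will select for anisotropy below the plain strain's, confirm by pelleting, and try a tetrameric cargo if we need something visible.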